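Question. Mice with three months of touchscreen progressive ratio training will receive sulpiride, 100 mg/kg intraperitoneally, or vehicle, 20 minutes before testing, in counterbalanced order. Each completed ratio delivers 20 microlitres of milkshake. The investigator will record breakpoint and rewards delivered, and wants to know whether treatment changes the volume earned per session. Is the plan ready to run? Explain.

Model answer. The plan assesses a drug entirely through a well-rehearsed behaviour. Such behaviour can persist under a dopamine antagonist while unprompted movement declines, probably because long practice makes it less vulnerable. At this dose and delay, the mice may well move around less while reaching their usual breakpoint. Anyone who inferred that the drug was inactive, or that locomotion was spared, would be misled.

This investigator needs neither inference. The quantity wanted is the volume earned, which is fixed by the number of ratios completed. A mouse that wanders less but completes the same ratios earns exactly as much, and if slowing does cost it a reward, the count will show that.

The plan is ready. Multiply rewards by 20 microlitres and compare drug with vehicle within each mouse.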